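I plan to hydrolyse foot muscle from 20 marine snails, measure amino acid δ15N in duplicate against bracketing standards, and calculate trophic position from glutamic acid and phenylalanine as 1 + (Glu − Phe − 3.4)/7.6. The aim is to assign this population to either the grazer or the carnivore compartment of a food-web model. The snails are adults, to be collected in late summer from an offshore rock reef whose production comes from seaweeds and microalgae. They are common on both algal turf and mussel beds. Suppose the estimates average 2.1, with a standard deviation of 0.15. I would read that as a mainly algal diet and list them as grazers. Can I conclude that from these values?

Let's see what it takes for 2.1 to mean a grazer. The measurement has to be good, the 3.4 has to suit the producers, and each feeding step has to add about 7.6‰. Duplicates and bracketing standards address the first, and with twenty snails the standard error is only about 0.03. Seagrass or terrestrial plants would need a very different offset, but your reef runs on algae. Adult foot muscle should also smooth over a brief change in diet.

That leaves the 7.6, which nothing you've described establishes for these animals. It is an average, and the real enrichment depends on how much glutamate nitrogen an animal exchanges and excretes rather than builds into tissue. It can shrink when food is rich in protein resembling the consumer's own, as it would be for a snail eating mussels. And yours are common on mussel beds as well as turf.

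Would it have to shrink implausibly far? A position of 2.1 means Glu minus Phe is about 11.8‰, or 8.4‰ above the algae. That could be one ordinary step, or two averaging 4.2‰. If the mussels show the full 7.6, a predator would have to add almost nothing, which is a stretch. So the carnivore reading needs the first step to be badly compressed too, and I should ask whether anything on this reef would do that. The reason I gave for low enrichment was food resembling the consumer's own protein. Mussels here filter microalgae, so that reason doesn't apply to them. An aquatic invertebrate eating algae is just the sort of step the 7.6 describes. That is a matter of empirical calibration rather than something I could derive, but the equation was built on algae-based aquatic food webs, gastropods included.

With mussels near 11‰, even a predator showing only half the usual enrichment would reach 14.8‰, or a position of 2.5. That is still 3‰ above your mean, well beyond the error of duplicate, bracketed measurements. Nor is a sizeable group of predators hiding in the average, since animals near 3 would raise it and spread the values far more than 0.15. Finding the snails on mussel beds is no contradiction, because the shells carry algal films they can graze.

The values can't exclude an occasional bit of animal food, but your two compartments don't require that. If the estimates come out as you describe, conclude that the diet is mainly algal and list the population as grazers.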